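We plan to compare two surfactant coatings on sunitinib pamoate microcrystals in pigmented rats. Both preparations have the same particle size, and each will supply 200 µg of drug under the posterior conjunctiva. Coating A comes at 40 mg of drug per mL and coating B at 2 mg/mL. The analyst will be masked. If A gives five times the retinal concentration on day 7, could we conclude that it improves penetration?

Your groups match in dose, but differ in how much space that dose will occupy: 5 µL for A and 100 µL for B. Equal amounts of a slowly dissolving material needn't give equal exposure, since the more dispersed deposit touches more of the tissue that clears it.

B will be stretched beneath far more conjunctiva, where blood and lymph probably remove it sooner. A bleb that large may also reflux. Whichever is responsible, the bias favours A, and you could credit its coating with an advantage that belongs to its concentration.

So no, you couldn't. With these crystals, simply giving the same dose in a much smaller volume can raise day-7 retinal levels severalfold. The working range, still tentative, is 3- to 20-fold, which comfortably includes your five. Concentrate B so that both go in at 5 µL, and check the drug content of what each syringe expels. If B won't inject at that strength, find its smallest reproducible volume and dilute A with saline to match. Compare the coatings only at equal dose and equal volume.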